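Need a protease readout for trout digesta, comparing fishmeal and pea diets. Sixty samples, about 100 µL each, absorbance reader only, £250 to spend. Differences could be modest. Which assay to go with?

I'd use azocasein. It is cheap, needs little sample and is precise enough for modest differences. Substrate, TCA and buffer should fit within £250.

1. Spin the digesta cold and freeze the supernatant in aliquots. Use a pool to find a dilution and incubation time in the linear range, starting around 1:10.
2. Mix 20 µL of diluted sample with 100 µL of 1% azocasein in 100 mM Tris, 10 mM calcium chloride, pH 8. Incubate for 60 minutes at 25 °C.
3. Add 120 µL of 10% TCA, chill for 15 minutes and spin at 12,000 g for 5 minutes.
4. Mix 100 µL of supernatant with 100 µL of 1 M NaOH and read at 440 or 450 nm.
5. Run triplicates, plus a blank for each sample with TCA added before substrate, since digesta colour can differ with diet.

Balance diets across runs and include the pool each time. Express activity per gram of digesta, because soluble protein partly reflects the feed. Match gut region and time since feeding, and treat the tank as the replicate if diets were fed by tank.

For stomach contents, use haemoglobin at pH 2 to 3 instead, with Folin detection if you can't read UV. If pea trypsin inhibitors are your main interest, choose a kinetic BAPNA assay at 405 nm, since total activity could mask a drop in trypsin.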